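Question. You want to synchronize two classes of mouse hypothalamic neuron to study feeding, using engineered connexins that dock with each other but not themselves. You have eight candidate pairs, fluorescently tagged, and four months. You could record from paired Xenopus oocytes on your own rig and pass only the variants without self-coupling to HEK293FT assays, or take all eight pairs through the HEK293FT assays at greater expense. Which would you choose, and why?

Model answer. The first route lets one kind of cell veto a protein meant for another. A protein's interactions can depend on the cell around it, and a wrong rejection at an early stage goes unnoticed, because nobody tests the rejects.

Here a frog cell would be eliminating tools for a mouse. An engineered connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells or animals. Only one such variant is known, and the reason is not, but the cheaper route could cost us our best pair.

I would therefore take all eight into mammalian cells. I would plate green-labelled and far-red-labelled populations together and use flow cytometry to score the percentage of transfected cells carrying both labels, excluding doublets. Each variant would meet itself, its partner, Cx36 and Cx43, in about six replicates, beside known incompatible pairs. Promising pairs would then be patched in cells lacking Cx43 and Cx45. Those that couple as partners, with both self-pairings at background, would advance whatever oocytes might show. I would redesign only where unwanted coupling appeared in the mammalian cells.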